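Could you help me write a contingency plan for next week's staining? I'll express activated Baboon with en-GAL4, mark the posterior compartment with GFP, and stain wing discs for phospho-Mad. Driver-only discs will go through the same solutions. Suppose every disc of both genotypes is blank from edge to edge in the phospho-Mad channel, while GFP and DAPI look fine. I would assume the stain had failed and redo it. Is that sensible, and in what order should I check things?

Yes, troubleshoot the stain. Activated Baboon does remove phospho-Mad from the part of the wing pouch that expresses it, so a dark posterior compartment beside a stained anterior one would be a biological result. In your scenario, the anterior cells and the driver-only discs are blank too. Those controls carry no activated receptor and should show the ordinary gradient.

1. Check the microscope first, since that costs no larvae. Use a slide known to be good with the same fluorophore to verify the laser, filters and detector settings.
2. Confirm that the secondary antibody recognizes the primary's host species. Test it with a reliable primary from that species.
3. Check the phospho-Mad antibody's dilution, storage and suitability for whole-mount staining. Obtain an aliquot that has worked recently.
4. Dissect healthy third-instar driver-only larvae in small batches and fix promptly, because phosphate groups can be lost while tissue waits. Fresh 4% formaldehyde in PBS for 20 minutes at room temperature is a reasonable starting point.
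5. Wash and permeabilize in PBS with 0.1% Triton X-100, then block. Divide the discs between your primary aliquot, the trusted one and a no-primary control, and incubate overnight at 4 °C.
6. Wash, apply secondary for two hours at room temperature in the dark, wash again and mount.
7. Look for nuclear staining that peaks near the anterior-posterior boundary and fades laterally. If only the trusted aliquot gives it, discard yours. If both do, keep the fresh solutions and quicker handling.

Once the control gradient is back, stain both genotypes together again, set the exposure on the driver-only discs, and use that batch for your analysis.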